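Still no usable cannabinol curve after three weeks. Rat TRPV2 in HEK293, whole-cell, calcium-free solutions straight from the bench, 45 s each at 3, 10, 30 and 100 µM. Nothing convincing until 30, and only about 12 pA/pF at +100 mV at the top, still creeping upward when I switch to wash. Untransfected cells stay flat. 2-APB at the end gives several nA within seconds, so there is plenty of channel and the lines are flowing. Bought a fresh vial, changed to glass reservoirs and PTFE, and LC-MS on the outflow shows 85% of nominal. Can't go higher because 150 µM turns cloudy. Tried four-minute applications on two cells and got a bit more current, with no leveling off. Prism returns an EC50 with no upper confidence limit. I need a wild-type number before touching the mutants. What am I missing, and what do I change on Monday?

You're probably missing heat, since your controls cover delivery and expression. Heat priming sensitizes rat TRPV2, but weak cannabinoid responses can stay slow at room temperature, so record warm too. Pilot this with cannabinol on Monday, one cell per coverslip:

- At −70 mV without agonist, ramp once to about 60 °C at 5 °C/s. Expect inward current near 55 °C.
- Hold at 42 °C and apply 10, 30, 60 and 100 µM, each to plateau. Heat vehicle and untransfected controls identically.
- Subtract the primed 42 °C baseline and report an apparent EC50 for these conditions, unless the curve still climbs steeply. Check each mutant's heat threshold and baseline.

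If that fails, test for potentiation. Apply barely active 2-APB (try 100 to 300 µM), then add 30 µM cannabinol, with vehicle and CBD controls on separate coverslips. If it potentiates, build that curve with one concentration per cell and report an apparent EC50 for potentiation.

Otherwise, apply 100 µM for exactly 45 s and normalize to maximal 2-APB in the same cell. Keep the order fixed, since cannabinol may sensitize that response. This ratio will detect gains better than losses.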